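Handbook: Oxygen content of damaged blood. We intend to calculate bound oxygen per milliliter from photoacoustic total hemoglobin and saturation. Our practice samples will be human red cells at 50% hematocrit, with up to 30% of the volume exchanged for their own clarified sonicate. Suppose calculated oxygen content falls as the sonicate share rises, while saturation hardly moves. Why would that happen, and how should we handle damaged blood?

Spun lysate lowers apparent total hemoglobin about in proportion to the volume replaced, and oxygen content inherits that drop. The cause is unsettled. Lysis might reduce scattering and shorten light paths, or hemoglobin might leave with the pellet.

1. Normalize 700 and 905 nm amplitudes for fluence and gain, and solve for apparent total hemoglobin, T. In practice mixtures, 1 − T/T0 approximates the lysate share, where T0 is the unlysed portion's value.
2. Freeze-thaw some suspension, confirm lysis microscopically and discard nothing, because damaged blood keeps its debris.
3. Mix it 30:70 with intact suspension. Verify equal hemoglobin with an assay that lyses every cell, to exclude dilution.
4. Compare amplitude with the unlysed control in three preparations, matching oxygenation, temperature, stirring and geometry, since these also affect readings.
5. Include a 30:70 saline dilution, which must clearly lower the signal to show that a loss is detectable.
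6. If only saline lowers it, keep your hemoglobin calibration up to 30% lysis. If unspun lysate does too, the cause remains open, but calculate oxygen content from chemically assayed hemoglobin instead.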